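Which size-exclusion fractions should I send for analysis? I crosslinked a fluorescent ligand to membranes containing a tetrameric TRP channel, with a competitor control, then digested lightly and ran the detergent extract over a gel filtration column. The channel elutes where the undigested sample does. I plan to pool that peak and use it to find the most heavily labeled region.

Keep them all. A nicked channel could release a heavily labeled domain with little change in elution volume, and that domain may emerge later among other labeled proteins. Evidence for this is sparse, but you can check.

Run every fraction and any insoluble material on gels, detecting fluorescence and protein. Identify competable bands by mass spectrometry, since contaminants can be competable too. Sum each channel fragment's competable signal across fractions, correcting for the proportion loaded. Before ranking regions, compare with an unfractionated digest of labeled, purified channel. Bands missing from your peak suggest shedding.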